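Switch off the blue light, and the sensor in LOVTRAP resets within a minute or so. This tool parks a protein on mitochondria and frees it on illumination, so you might assume that darkness has parked it again. Yet the protein can stay loose, probably in part because its anchor clumps.

Now take a mouse protein altered at two adjacent residues to prevent its cleavage. Its amount, position and pairing can all be normal while the mice resemble animals lacking it entirely. Possibly its structure is damaged, or some cleavage is necessary. In each case, a real sign of readiness leaves a further requirement untested.

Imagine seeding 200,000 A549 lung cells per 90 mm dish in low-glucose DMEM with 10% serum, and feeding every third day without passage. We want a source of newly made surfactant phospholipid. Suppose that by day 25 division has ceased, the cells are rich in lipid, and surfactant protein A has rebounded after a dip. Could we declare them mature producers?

The rebounding protein corresponds to the reset sensor, and the lipid-filled cell to the normal-looking mouse protein. Neither shows phospholipid being made and delivered. We would overstate production, and might mistake a feeble output for the best this line can do.

The analogies cannot supply dates, and here the remedy lies in timing, with nothing to redesign. In these cultures, secretion per unit protein peaks at about day 7. Synthesis of phosphatidylglycerol, a surfactant lipid, falls progressively and is barely detectable by day 25. By then the cells are storing sterol esters, respiration has slumped, and over a third are dead or dying, probably from crowding.

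So disregard apparent maturity when choosing the day. Switch on day 5 to serum-free medium with 0.5 µCi/mL carbon-14 acetate, harvest on day 7, and divide secreted lipid counts by cell protein. Check an unlabelled well with annexin V and propidium iodide.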